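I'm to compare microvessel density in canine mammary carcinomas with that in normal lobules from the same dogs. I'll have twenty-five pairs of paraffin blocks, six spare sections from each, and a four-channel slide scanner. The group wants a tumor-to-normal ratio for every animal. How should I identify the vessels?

A ratio requires that I find the same thing equally well in two different guises. Whatever probe I choose will respond to one attribute, and anything lacking that attribute will drop silently out of the total. I'm reminded of database searches that miss the Yersinia enterocolitica gene ail while finding a related species' copy, probably because the reference sequence is too distant. Success on a relative proves little.

My obvious probe is CD31, and good staining in tumors would be that success on a relative. If normal capillaries stain poorly, my denominator shrinks and I report vessel growth that never occurred.

In women, most lobular capillaries can be CD36-positive yet undetectable by CD31 or von Willebrand factor, while carcinoma vessels are mainly CD31-positive and CD36-negative. That isn't found consistently between labs, and I can only suspect it in dogs.

So I'll validate CD36 and CD31 antibodies on canine tissue and co-stain a few pairs, setting thresholds on controls without primary antibody. After excluding adipocytes and macrophages, I'll look for red cells in single file and laminin sheaths in CD36-only profiles. If they prove to be capillaries, my densities will include every vessel with either marker, counted once.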